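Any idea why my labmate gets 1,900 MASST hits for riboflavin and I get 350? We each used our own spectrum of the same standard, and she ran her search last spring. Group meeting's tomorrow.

My best bet is different search settings or databases, followed by differences between your spectra. Repository growth should favor your newer search, so it doesn't explain the gap.

Get her job link and compare the database, cosine cutoff, minimum matched peaks, tolerances and analog search, which can greatly inflate hits. Check that you're both counting the same thing (spectra, files or datasets).

Then run both spectra tonight with identical settings, say cosine 0.7, 0.05 Da tolerances and analogs off. If the counts converge, it was the settings or search version. If not, compare adducts, collision energies and noise in a mirror plot.

For tomorrow, show unique datasets and their overlap, or, if the reruns stall, your own count with its settings and date. Fast MASST scores simplified spectra and can overcount, so call its hits candidates until you've recomputed their cosines on the raw spectra.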